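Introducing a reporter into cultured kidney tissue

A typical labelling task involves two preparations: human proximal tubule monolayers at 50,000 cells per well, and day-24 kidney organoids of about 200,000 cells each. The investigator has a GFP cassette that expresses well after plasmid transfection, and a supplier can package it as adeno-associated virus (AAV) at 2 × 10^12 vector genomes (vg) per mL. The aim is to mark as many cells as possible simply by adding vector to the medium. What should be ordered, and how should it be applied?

The most consequential choice is the capsid, and AAV6 is the one to begin with. The customary AAV2 tends to leave most renal epithelial cells unlabelled, and AAV9 fares worse despite its success in animals. AAV6 can label most of a monolayer and give widespread organoid fluorescence within three days. As the evidence is narrow, order the same cassette in AAV2 for comparison and include untreated cultures.

The required volume in mL is cell number × dose per cell ÷ titre. At 100,000 vg per cell, each monolayer here receives 2.5 µL and each organoid 10 µL. Organoids remain whole, suspended singly in low-adhesion wells.

Coverage is assessed at 72 hours by imaging and by flow cytometry of live single cells, with untreated cultures defining background. Monolayer efficiency cannot be assumed for organoids, whose cores should be examined in sections stained with LTL for proximal tubules and PODXL for podocytes. Once the capsid is settled, the dose is reduced to the lowest that gives adequate coverage without harming viability or raising injury markers.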